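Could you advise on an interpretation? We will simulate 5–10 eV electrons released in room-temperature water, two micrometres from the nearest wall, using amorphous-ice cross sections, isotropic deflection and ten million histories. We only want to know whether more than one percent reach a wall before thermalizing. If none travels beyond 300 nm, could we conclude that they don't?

Undersampling would be most people's concern, but ten million histories could hardly miss a one-percent outcome.

Your plan does describe a liquid with numbers taken from a solid, and borrowed constants can bias a prediction. Ice elastic values can scatter too weakly at these energies and exaggerate travel. The reason is unknown and labs' results are mixed. If you ever need the distances themselves, use liquid elastic and angular data, since rescaling won't fix every energy, and check against photoinjection and radiolysis.

To spoil a yes-or-no answer, however, a bias must be able to carry it across the threshold. You are asking only whether electrons get as far as a distant wall. If the bias operates, real electrons stop even sooner than yours. If it doesn't, they still fall far short. Run the simulation as planned, and on that result conclude that fewer than one percent arrive.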